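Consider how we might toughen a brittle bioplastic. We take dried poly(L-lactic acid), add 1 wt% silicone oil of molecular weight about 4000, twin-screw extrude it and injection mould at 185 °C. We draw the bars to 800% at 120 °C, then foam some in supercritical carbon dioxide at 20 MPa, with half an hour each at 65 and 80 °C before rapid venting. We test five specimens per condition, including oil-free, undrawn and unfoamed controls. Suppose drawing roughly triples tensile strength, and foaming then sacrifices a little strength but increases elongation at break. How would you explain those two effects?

At 120 °C, PLLA is well above its glass transition and below its melting point, so drawing aligns its chains and crystallises them into oriented fibrils. Carbon dioxide then dissolves mainly in the remaining amorphous regions, softening them and opening pores on venting, while the crystals restrict pore growth.

We might wonder whether the oil separates, since it is poorly miscible with PLLA. At only 1 wt%, however, twin-screw mixing should leave fine, widely spaced droplets with little chance to merge in the viscous matrix. Each bar averages over vast numbers of them, so we can treat it as uniform, and the droplets may help chains slip and pores nucleate.

We therefore attribute the tripled strength to orientation and strain-induced crystallisation, which put more of the load along covalent backbones. Foaming costs some strength because pores reduce the load-bearing area and oriented amorphous chains relax slightly. Elongation rises because those chains can extend again, while small pores deform, blunt cracks and let the surviving fibrils stretch and slide before breaking.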